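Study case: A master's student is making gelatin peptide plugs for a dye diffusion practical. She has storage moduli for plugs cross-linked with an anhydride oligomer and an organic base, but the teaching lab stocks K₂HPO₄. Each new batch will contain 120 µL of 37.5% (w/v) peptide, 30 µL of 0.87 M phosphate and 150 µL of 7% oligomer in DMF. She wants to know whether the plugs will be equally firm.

Question 1: The customary quick vortex of all three stocks would give her weak, irregular plugs. Why?

Answer: Concentrated phosphate creates a white precipitate in the peptide solution. It needs time to redissolve, but the oligomer starts cross-linking immediately and fixes the unevenness in place.

Question 2: What should she do instead?

Answer: She should let the precipitate form and vanish before the reaction starts. That means thoroughly mixing the peptide with all the phosphate for at least 30 s, and longer if it is not yet perfectly clear. She then adds the oligomer, vortexes for 5 s and casts promptly. Saving phosphate for last would risk having solid present during cross-linking, and reducing it would leave fewer reactive amines.

Question 3: How will she know that it worked?

Answer: She should find the setting time with a test plug, expecting roughly threefold slower gelation. After washing, swollen storage modulus, water content and salt-corrected dry mass should resemble those of organic-base controls. She needs this check because the procedure has had little testing. Soft plugs should first make her question whether the premix cleared.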